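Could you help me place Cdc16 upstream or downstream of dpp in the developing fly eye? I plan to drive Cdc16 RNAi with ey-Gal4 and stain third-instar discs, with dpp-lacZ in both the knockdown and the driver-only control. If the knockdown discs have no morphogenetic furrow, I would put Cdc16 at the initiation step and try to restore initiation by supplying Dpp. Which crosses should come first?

Start with a cross that leaves dpp-lacZ out, because your pathway argument depends on which step fails. On its own, ey-Gal4-driven Cdc16 RNAi gives a furrow that forms but advances poorly. Adding dpp-lacZ prevents the furrow from forming, although reporter controls still make one. You could end up trying to rescue a defect that belongs to the combination.

Raise knockdown larvae with and without the reporter, ideally as siblings at one temperature, under conditions that leave the defect room to worsen. Score furrow presence and the fraction of the eye field positive for the neuronal marker Elav. Classify the defect in the noncarriers, where a furrow and photoreceptors at the posterior midline demonstrate initiation. Stain these discs and reporter-free controls for phospho-Mad to read Dpp activity.

Is this sure to settle the order? You can rely on the noncarriers to show what the knockdown itself does, but that alone will not order two genes. Expect no detectable loss of Dpp signaling, so do not assume Cdc16 acts upstream. Build your epistasis crosses without the reporter, and make progression their endpoint.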